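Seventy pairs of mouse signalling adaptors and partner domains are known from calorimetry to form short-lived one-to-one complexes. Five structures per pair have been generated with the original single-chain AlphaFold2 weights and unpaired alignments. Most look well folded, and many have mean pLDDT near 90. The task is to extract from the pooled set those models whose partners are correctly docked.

Each prediction consists of two folds and their relative placement. Single-chain training usually gets the folds right regardless of placement, and those folds dominate mean pLDDT, which therefore says little about docking. Restricting pLDDT to the interface helps, but barely outdoes pTM. It matches energy closely only on very accurate poses and confuses moderately accurate ones with failures.

Now consider the contact itself. Misplaced chains often hardly meet, whereas near-native chains make many favourable interactions. This is probably why the energy summed across the interface discriminates better. One clash can swamp that sum, so relaxation must come first, and it must preserve the pose being judged.

Accordingly, apply Rosetta FastRelax with backbone and side-chain coordinate constraints and no ramping. Include input side chains, -ex1 and -ex2, hydrogen optimisation and His/Asn/Gln flips. Calculate REF15 cross-interface energy in InterfaceAnalyzer, and regard roughly −16 Rosetta units or below as probably correct. A pTM above 0.8 adds support but is not required.

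The advantage has not held in every lab, so test it, and refit the threshold, on similar complexes of known structure.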